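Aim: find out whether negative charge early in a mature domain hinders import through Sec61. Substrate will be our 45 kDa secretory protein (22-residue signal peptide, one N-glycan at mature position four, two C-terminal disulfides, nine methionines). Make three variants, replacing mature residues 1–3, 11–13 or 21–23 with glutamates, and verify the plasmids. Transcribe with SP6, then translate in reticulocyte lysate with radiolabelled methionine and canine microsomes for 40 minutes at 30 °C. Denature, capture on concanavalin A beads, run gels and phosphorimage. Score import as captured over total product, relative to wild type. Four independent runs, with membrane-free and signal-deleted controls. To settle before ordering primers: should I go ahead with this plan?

Concanavalin A capture measures glycosylation, which represents import only if every variant is glycosylated equally well after reaching the lumen.

Several other features should compare fairly. Replacing a methionine would change labelling intensity, but the captured-to-total ratio largely corrects for that, as it does for translation yield. The disulfides are distant from the substitutions, and denaturation removes folding-dependent differences in lectin access. Membrane-free and signal-deleted controls establish background binding.

The position of the glycan is more troublesome. Its sequon occupies mature residues 4–6, so all three variants retain it, but only the 1–3 variant places three glutamates immediately before the acceptor asparagine. Oligosaccharyltransferase is sensitive to local sequence, and acidic neighbours may lower its efficiency, although results on this differ between labs. The same substitution also borders the signal peptidase site. If cleavage slows, the asparagine remains tethered too close to the membrane for efficient glycosylation. Either effect could leave a translocated chain without sugar, so that it is scored as not imported. The 11–13 and 21–23 variants would largely escape both effects. The resulting pattern would look just like an import defect specific to early negative charge, and neither control would expose it.

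This is a substantial risk, although its size cannot be predicted confidently, so the plan should change before primers are ordered. First, remove the position-four sequon and place a reporter sequon well downstream, roughly at position 60–100 and clear of the disulfides, in the reference protein and every derived construct. Second, confirm import by proteinase K protection, with and without detergent, which also checks that the new site reports faithfully. A fall in both capture and protection would support hindered import, whereas reduced capture alone would point to altered glycosylation.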